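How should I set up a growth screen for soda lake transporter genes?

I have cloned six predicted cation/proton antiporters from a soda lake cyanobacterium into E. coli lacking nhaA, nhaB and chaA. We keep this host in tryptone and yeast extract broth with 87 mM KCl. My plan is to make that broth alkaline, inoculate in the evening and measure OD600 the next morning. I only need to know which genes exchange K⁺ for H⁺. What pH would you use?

Use pH 8.0, leave the KCl out, and read at 24 hours.

Dropping the KCl matters most. Added potassium helps the host itself tolerate alkali, so in your broth even the empty vector can grow at pH 8.0. Going up to 8.5 suppresses that background, but it can also stop cells carrying a real antiporter. Tryptone and yeast extract already bring enough potassium for rescue.

1. For one litre, dissolve 10 g tryptone, 5 g yeast extract and 23.8 g HEPES free acid (100 mM), and titrate with Tris base to a final pH of 8.0. Make a pH 7.0 version too. Keep KCl, NaCl, KOH and NaOH out of both.
2. Alongside your clones, run the empty vector, a known K⁺/H⁺ antiporter and an antiporter that carries only Na⁺ or Li⁺. The last tells you whether stray sodium could account for growth.
3. Grow starters in the pH 7.0 medium to an OD600 of 1.0, then inoculate both media at 1%.
4. Incubate at 37 °C and measure OD600 after 24 hours. Rescued cells can lag for about half a day under sodium stress, so allow for a slow start here too.
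5. Trust the run only if everything grows at pH 7.0 and, at pH 8.0, the positive control grows while both negatives fail. Trace cations vary between batches, so if the controls misbehave, try small steps from pH 7.5 to 8.5 and take the mildest condition that separates them.

The evidence for these conditions is thin and comes from halophile proteins that also carry Na⁺ and Li⁺. One of yours might have low potassium affinity, so retest negatives with 87 mM KCl, looking for better growth than the empty vector. Confirm hits by acridine orange dequenching in everted vesicles with sodium-free KCl.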